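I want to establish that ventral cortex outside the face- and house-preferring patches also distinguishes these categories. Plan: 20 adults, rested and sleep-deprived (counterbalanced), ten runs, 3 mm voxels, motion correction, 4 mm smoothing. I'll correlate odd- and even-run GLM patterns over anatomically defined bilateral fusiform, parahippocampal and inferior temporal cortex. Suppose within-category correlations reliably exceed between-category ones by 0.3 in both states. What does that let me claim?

The claim concerns cortex outside the preferring patches, so the first consideration is which voxels enter the correlation. An anatomical mask of fusiform, parahippocampal and inferior temporal cortex contains the fusiform face area and the parahippocampal place area. Nothing in the plan removes them.

Suppose every other voxel were indifferent to category. Faces would still raise one set of patches and houses another, in both odd and even runs, making within-category correlations exceed between-category ones. To explain a difference of 0.3, the patches would need to supply a substantial share of the variance across voxels. That is entirely plausible even if they are a minority of the mask, because their category differences are large and reliable, and contributions to variance grow with the square of amplitude. Subtracting the regional mean does not remove this spatial contrast, and the same patches would reproduce the result after sleep deprivation.

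Removing only the peaks would leave a smaller version of the problem. With 3 mm voxels and 4 mm smoothing, patch signal spreads into neighbouring voxels, alongside selective fringes that just miss a statistical threshold. This could sustain a residual effect near the borders, though hardly one well away from them.

As it stands, the result shows that patterns in the ventral temporal region as a whole distinguish faces from houses in both states. It does not establish that cortex outside the patches does so, although that may well be true. To test this, define each participant's patches with an independent localizer or held-out runs, using a liberal threshold, and exclude them with a margin of roughly two voxels. Use the same exclusion in both states and repeat the correlations on unsmoothed data. A difference that stays reliably above zero as the margin widens would support the intended claim.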